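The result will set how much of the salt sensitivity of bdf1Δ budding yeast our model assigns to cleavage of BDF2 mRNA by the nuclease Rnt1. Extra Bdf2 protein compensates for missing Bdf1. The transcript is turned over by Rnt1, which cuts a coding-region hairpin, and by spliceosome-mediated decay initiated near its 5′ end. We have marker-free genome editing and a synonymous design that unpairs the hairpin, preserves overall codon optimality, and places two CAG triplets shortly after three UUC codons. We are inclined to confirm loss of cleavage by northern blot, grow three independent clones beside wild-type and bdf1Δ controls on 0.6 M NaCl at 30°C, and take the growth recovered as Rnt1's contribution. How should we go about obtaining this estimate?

The growth recovered measures Rnt1's contribution only if the edit changes nothing else that sets Bdf2 levels. The protein sequence is unchanged and codon optimality is preserved, so altered translation seems a minor concern. Marker-free editing leaves the untranslated regions intact, and three independent clones should expose a stray mutation.

Could the spliceosome simply consume transcripts that Rnt1 spares? It could, but if it acts at its normal rate, that competition is part of what removing cleavage really achieves. The trouble would come if the edit raised that rate.

That makes me look at the new codons as RNA. Three UUC codons give nine consecutive pyrimidines, and CAG shortly after a pyrimidine run resembles a 3′ splice site. This transcript already engages the spliceosome near its 5′ end, so a donor is available upstream, and unpairing the hairpin would leave the new acceptors exposed. Their use depends on a suitably placed branch point, which I cannot establish from this description. If they are used, more message could be spliced into useless products just as Rnt1 cleavage disappears. Bdf2 would rise less, growth would recover less, and the model would assign Rnt1 too little. A northern blot showing loss of the cleavage fragments would still look like success, and all three clones would agree because they share the design. I regard this as a plausible risk, well short of certain, but cheap to avoid.

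I would therefore redesign before editing, unpairing the hairpin without creating acceptor-like sites, for instance by encoding those glutamines with CAA and rechecking folding and codon optimality. I would also compare edited and unedited bdf1Δ cells under salt by RT-PCR from the 5′ end across the edit, to check that no new spliced products appear. With cleavage lost and no new splicing, run the planned 0.6 M NaCl comparison and use the fraction of the growth deficit recovered as the estimate.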